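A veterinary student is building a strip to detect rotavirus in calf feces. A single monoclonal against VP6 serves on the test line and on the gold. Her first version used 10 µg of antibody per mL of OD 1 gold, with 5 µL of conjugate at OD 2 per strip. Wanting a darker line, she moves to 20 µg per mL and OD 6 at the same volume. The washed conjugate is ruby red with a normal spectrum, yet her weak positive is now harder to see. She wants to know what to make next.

**Question 1. How much did the antibody dose change, and why might that hurt?**

Nominal antibody per strip is loading × OD × volume in mL. It rose sixfold, from 10 × 2 × 0.005 = 0.1 µg to 20 × 6 × 0.005 = 0.6 µg. The detector binds throughout migration, while the line has only moments to catch the same epitope. Heavily covered antigen may simply pass by. Washing removes free antibody but leaves the bound detector, and even repeated VP6 sites can be covered. A normal spectrum says nothing about this competition.

**Question 2. What experiment should she run?**

She should vary loading and OD together, in both directions. First she titrates antibody onto OD 1 gold, adds salt, and finds the least that preserves A540/A620 at about 3. She then prepares blocked, washed conjugates at 0.5, 1, 1.5 and 2 times this amount, checking their spectra for aggregation.

Each is run at OD 0.5, 1, 2, 4, 6 and 8, keeping to 5 µL and adding levels as needed to surround her existing settings. Every combination gets at least duplicate blanks and positives, including a weak positive in calf feces. After mapping signal and background, she selects the darkest line obtained with stable gold and clean blanks, widening the grid if that falls on its border. She can then try more capture antibody or another buffer.

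**Question 3. Can she conclude that less conjugate is always better?**

No. Support for masking is narrow, and laboratories disagree. Some single-antibody strips peak around OD 0.5, whereas others gain signal until background intervenes at OD 4–6. She should check whether her line fades as detector rises at constant antigen. Improvement on diluting the sample would instead suggest a classical hook or matrix interference. Finally, replicated serial dilutions with the old and new recipes will show whether the detection limit has improved.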